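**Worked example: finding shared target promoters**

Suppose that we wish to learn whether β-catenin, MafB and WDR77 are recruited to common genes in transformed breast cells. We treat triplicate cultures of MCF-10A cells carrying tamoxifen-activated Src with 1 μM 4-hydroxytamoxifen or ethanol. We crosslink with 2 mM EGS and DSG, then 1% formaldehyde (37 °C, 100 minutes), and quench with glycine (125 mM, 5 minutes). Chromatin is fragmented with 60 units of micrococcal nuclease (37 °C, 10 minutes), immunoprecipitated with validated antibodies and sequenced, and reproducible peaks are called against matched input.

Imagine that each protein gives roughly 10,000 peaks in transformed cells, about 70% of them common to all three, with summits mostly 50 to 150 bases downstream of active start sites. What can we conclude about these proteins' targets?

Three quite different proteins giving nearly the same map could mean that they work together, or that the procedure gives that map for almost any nuclear protein. The fixation conditions help us weigh these possibilities.

Formaldehyde is usually applied for about 10 minutes at room temperature. Here it acts for ten times as long, at 37 °C, after two protein-protein crosslinkers. That is ample opportunity to attach passing proteins to the dense machinery at active promoters. The summit positions fit this explanation: 50 to 150 bases downstream is where paused polymerase and the first nucleosome sit. Sequence-directed recruitment should instead tend to centre MafB on Maf motifs and β-catenin on TCF/LEF motifs.

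Our controls cannot separate the explanations. Input accounts for fragmentation and DNA abundance, but not for trapping. Replicates reproduce a systematic artefact, and a perfectly specific antibody still recovers its protein wherever it was trapped.

We should repeat the experiment with about 10 minutes of formaldehyde, with and without EGS and DSG, and immunoprecipitate an irrelevant nuclear protein, such as nuclear GFP, under each condition. Credible targets would persist with brief fixation and stand well above that control.

For now, we cannot conclude that the three proteins share target genes. Some sites may be real, but much of the 70% overlap could be nonspecific capture at active promoters caused by overfixation.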